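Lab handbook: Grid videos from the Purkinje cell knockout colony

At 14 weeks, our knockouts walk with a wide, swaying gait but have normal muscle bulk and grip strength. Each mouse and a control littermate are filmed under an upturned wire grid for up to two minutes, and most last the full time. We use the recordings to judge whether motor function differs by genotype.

1. Hide the genotypes, because expectations influence scoring.
2. Count occasions when the hindpaws let go while the forepaws hold. Provisionally treat more as better, because capable climbers can spare the support. Calling these errors can make controls look impaired.
3. Log missed grasps and slips ending in falls separately, since those are failures.
4. Count and time pauses, trying a 1 s minimum. Ataxic mice tend to stay attached and stop briefly, so more is worse.
5. Confirm both directions against beam walking within each genotype, because the supporting evidence is limited.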